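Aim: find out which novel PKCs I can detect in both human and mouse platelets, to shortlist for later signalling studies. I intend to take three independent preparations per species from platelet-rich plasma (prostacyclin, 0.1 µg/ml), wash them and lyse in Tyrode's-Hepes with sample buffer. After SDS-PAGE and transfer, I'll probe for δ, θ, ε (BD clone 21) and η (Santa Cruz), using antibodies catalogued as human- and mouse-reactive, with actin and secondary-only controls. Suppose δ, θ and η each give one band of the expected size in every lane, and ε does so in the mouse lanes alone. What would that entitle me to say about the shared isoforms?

I could say that PKCδ, θ and η are detectable by immunoblot in both human and mouse platelets, and shortlist all three. Each gives a band of the expected size in three independent preparations per species, and clean secondary-only controls would exclude bands from the secondary antibody.

Could poor recognition of the human proteins change that list? It would cause missing bands, so it cannot undermine η, which appears in the human lanes. It could contribute to the blank ε lanes, although the antibody is catalogued as human-reactive. I will record ε as detected in mouse only, which makes no claim of absence in humans, and take δ, θ and η forward.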